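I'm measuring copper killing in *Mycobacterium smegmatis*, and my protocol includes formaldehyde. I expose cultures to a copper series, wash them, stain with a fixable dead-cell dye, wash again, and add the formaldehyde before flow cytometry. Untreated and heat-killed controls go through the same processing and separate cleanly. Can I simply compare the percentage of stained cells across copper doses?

Yes. Aldehyde timing matters when living cells meet a sublethal dose before or during copper exposure. In that setting, one compound can sensitize or protect depending on when it arrives, so you would test both pretreatment and simultaneous addition.

Your formaldehyde is a fixative, added after exposure has ended and the dye has recorded membrane damage. It cannot change how the cells coped with copper, so no extra schedule is needed. Set gates with your controls and compare stained fractions across independent cultures, reporting them as loss of membrane integrity.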